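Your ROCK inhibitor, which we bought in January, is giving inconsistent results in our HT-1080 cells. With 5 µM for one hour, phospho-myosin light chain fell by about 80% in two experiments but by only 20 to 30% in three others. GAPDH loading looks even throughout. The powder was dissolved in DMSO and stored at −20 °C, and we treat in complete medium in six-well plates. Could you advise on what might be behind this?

The likeliest cause is variation in the cells or the harvest, because myosin light chain phosphorylation changes within minutes with serum, temperature and handling. Seed equal numbers, treat at about 70% confluence, and add inhibitor premixed in medium taken from the well. Lyse each well immediately in hot SDS buffer with phosphatase inhibitors. Normalise to total myosin light chain, and use a 0.2 µm membrane, since GAPDH won't reveal loss of this small protein.

If the weak results were the latest three, suspect the stock instead. Warm it, check for crystals and make single-use aliquots.

To distinguish these, compare old and fresh stock on one plate, with DMSO and 10 µM Y-27632 as controls. If everything varies, read phospho-MYPT1 Thr853, which reports ROCK more directly. If only our compound fails, even when fresh, send us the lot number and blots.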